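Read the mutants hastily and you'd conclude that the protein TDP43 must form droplets to splice RNA. Replace all the aromatic residues in its floppy regions, and both activities suffer. But two of those residues, tryptophans, help splicing separately. Change only the phenylalanines, and the droplets vanish while splicing largely survives.

A sweeping change, you see, takes away things you never aimed at, and your target looks more important than it is. Now let's try a problem from budding yeast.

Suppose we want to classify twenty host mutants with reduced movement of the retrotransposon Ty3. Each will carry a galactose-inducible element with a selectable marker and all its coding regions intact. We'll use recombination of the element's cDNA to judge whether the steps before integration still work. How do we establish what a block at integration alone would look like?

You might frameshift integrase. That's our sweeping change, with catalysis corresponding to the droplets and the protein's other work to the tryptophans. Our host mutants still encode that protein, so we'd expect too little of them and overlook early defects.

In the related element Tf1, integrase boosts recombination even when catalytically dead. You get roughly 67% of wild type with dead protein and 45% with none, so matching the frameshift leaves a third of the signal unexplained. Don't borrow those numbers, though. Ty3 needs integrase to make cDNA at all, and even a small substitution needs validating. Make several active-site mutants, and keep those that abolish integration while leaving protein and cDNA normal on blots. Measure their recombinants per viable cell, and draw your line slightly under their average.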